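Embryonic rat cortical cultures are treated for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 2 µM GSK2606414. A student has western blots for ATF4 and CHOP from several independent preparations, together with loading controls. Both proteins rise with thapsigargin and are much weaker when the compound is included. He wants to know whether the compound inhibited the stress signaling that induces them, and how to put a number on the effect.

**Question 1. Can he take ATF4 as a readout of drug activity in this experiment?**

Yes, he can. ATF4 becomes an unreliable guide in cortical neurons when the drug is ISRIB, which acts on eIF2B, downstream of eIF2α phosphorylation. ISRIB can bring back some neuronal translation while ATF4 stays high. This student used GSK2606414, which inhibits the kinase PERK and so reduces the phosphorylation itself. PERK inhibition strongly lowers ATF4 in both neurons and their non-neuronal neighbors. The conventional reading therefore applies, and a lysate of the whole culture is adequate for his question.

**Question 2. How should he quantify the effect?**

He should first measure each band within the detector's linear range, subtract background, and normalize to the loading control. Next, he should confirm that every preparation shows clear induction over vehicle. He then calculates (T − D)/(T − V), where T is the signal with thapsigargin alone, D is the signal with thapsigargin and inhibitor, and V is the vehicle signal. Zero means no reversal, and one means a return to the unstressed level. He repeats the calculation for CHOP, which should move in the same direction. Finally, he reports the mean and spread, counting each independent preparation as one replicate.

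**Question 3. What may he conclude, and how far does it extend?**

He may conclude that the compound suppressed induction of ATF4 and CHOP, as expected from PERK inhibition. That conclusion needs neither single-neuron translation measurements nor a parallel cell line. It does not predict what ISRIB would do, because the two drugs are not interchangeable. Findings on ISRIB in neurons are sparse and mixed across laboratories, so if he later switches drugs, he should test both translation and ATF4 himself. His present blots can be reported as planned.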